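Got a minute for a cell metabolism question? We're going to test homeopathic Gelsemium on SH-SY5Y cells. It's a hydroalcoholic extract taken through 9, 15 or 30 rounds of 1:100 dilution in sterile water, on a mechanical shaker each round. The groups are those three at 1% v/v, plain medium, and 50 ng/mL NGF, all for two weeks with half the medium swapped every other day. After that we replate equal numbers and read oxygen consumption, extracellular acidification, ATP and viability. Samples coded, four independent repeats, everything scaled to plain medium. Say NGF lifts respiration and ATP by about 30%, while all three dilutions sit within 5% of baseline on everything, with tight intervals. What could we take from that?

The first thing I notice is that your baseline is plain medium, so the Gelsemium groups also get 1% shaken water that the controls don't. Could that matter over two weeks? It dilutes nutrients by 1% and lowers osmolality by roughly 3 mOsm/kg out of about 300, which is within ordinary variation between batches of medium. It doesn't accumulate, because each half change replaces medium containing 1% water with more of the same. The original ethanol is diluted by a factor of 10^18 after nine rounds, so that is negligible too.

For the water to mislead you here, it would have to cancel a real Gelsemium effect almost exactly, at all three dilutions and on every readout. That isn't credible for so small a change to the medium, so the missing vehicle group doesn't alter how I'd read this.

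The NGF result shows that the cells could respond, and that a metabolic change could survive replating and be picked up by your assays. Coding the samples limits handling bias, and tight intervals across four independent repeats make this an informative negative. It also fits the chemistry. Even a constituent starting at a generous 10 mM would be at about 10^-22 M in the wells after nine rounds and the final 1% addition, or less than one molecule per 10 mL. At 15 and 30 rounds you'd expect none at all.

You could conclude that these three Gelsemium preparations had no meaningful effect on oxygen consumption, extracellular acidification, ATP or viability in SH-SY5Y cells after two weeks, in a system that readily detected a 30% response to NGF. Report each difference with its confidence interval, so readers can see how small an effect you've excluded.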